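A negative long bone is easily misread as clearing the whole skeleton. The mouse kidney driver γGT-Cre can spare that bone yet delete genes in the spine, possibly causing deformities that get blamed on the kidney.

Similarly, a PCR band supposedly unique to the fungus *Verticillium dahliae* also appears, for unknown reasons, with a similar-looking species from the same crops. Cultures named from the band alone can therefore be misnamed. Both tools reach further than their reputations.

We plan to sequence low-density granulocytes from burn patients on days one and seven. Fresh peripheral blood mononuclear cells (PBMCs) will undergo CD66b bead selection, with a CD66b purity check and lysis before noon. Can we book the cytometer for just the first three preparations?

That schedule lets one marker vouch for identity in a new condition, where other cells may share it. Like the driver and the primers, the beads could include something unintended, whose transcripts would be credited to granulocytes.

In sepsis, CD66b selection can recover CD66b-low CD14⁺ monocytic cells alongside CD66b-high granulocytes, and both count as pure. In burns this is only a suspicion, but three preparations cannot speak for every patient and day. Book time for all of them.

1. Stain before and after selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.
2. Plot CD66b against CD14 on live singlets, including monocytes in the scatter gate.
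3. Record both populations' shares.
4. If monocytic cells appear, sort CD66b-high CD14⁻ cells before lysis.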